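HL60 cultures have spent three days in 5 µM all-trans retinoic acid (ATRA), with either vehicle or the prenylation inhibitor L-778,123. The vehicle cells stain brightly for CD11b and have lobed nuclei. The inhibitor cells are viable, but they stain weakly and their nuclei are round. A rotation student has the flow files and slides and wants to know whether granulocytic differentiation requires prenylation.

Start with how each signal arises. Surface CD11b requires transcription, translation and delivery to the membrane, and vesicle delivery depends on prenylated proteins. A lobed nucleus requires both the differentiation program and physical remodeling. Continuous L-778,123 suppresses both endpoints while granulocytic genes are still strongly induced, so the stain and the slides can agree on a block that does not exist.

Respiratory burst cannot break the impasse because it is impaired too. Nor can growth arrest, which the compound causes alone. The deciding measurement must therefore lie upstream, at the mRNA.

1. To separate each agent's contribution, prepare untreated, inhibitor-only, ATRA plus vehicle, and ATRA plus inhibitor cultures.
2. To see what cells can do once released, duplicate both ATRA arms and wash out both agents at 24 hours. This pulse suffices at 5 µM ATRA.
3. On Day 3, measure ITGAM (CD11b), ITGB2 and JAML by RT-qPCR, ideally with genes that ATRA represses or leaves unchanged. Verify reference stability, since ribosomal expression and RNA per cell fall during differentiation.
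4. Calculate ΔCt = Ct(target) − Ct(reference), then ΔΔCt = ΔCt(sample) − ΔCt(untreated). Fold change is 2^(−ΔΔCt).
5. Measure surface markers and burst in continuous and washout cultures, scoring nuclei separately.

The program is proceeding if the transcripts rise well above untreated and inhibitor-only levels and follow the ATRA control. No cutoff is validated, so weigh partial induction against variation between independent experiments. A block requires failed induction in viable cells.

Because mRNA does not establish function, confirm that markers and burst develop after washout, expecting the nuclei to stay round. Because washout alone could reflect release from a reversible block, keep the transcripts from continuous exposure as the primary evidence. This behavior is known for one inhibitor in one cell line, and the trafficking explanation is inferred.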